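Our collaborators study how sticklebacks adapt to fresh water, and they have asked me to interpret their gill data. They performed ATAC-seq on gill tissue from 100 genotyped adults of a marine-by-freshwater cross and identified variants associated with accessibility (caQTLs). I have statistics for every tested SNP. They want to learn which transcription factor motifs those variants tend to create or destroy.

Above all, I must confine both caQTLs and non-associated control SNPs to regions open in one gill cell type at a time. Single-cell ATAC from other adult sticklebacks' gills can define those regions. Across the whole gill, an ionocyte factor's signal would be lost among unrelated variants, while narrowing only the caQTLs would mistake normal ionocyte motif abundance for an effect. For each region set, I will score both alleles and compare the two groups' motif-altering fractions by Fisher's exact test, adjusting for every motif and set examined.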